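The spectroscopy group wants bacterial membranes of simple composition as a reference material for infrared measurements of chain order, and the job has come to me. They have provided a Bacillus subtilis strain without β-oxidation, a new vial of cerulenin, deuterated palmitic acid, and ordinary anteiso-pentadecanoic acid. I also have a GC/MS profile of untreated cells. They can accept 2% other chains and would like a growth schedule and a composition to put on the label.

A cell's original kinds of fatty acid can linger well after dilution says they should be gone. The formula D^(-n), for n passages at dilution factor D, gives 0.25% after two 1:20 passages, but only if synthesis stops dead. I should allow five to eight for clearance and adaptation. Support for that range is narrow and comes from heavy water medium, so I will let the chromatograms tell me when to finish.

First, I will titrate this vial, starting near 50 µg/mL, to find a dose that stops growth without fatty acids and allows it with them. I will make the solution fresh and add it just before each inoculation. If the supplements cannot rescue growth, this route will not work.

Second, I will supply the high-melting palmitic acid and the low-melting anteiso acid at 8 mg/L each, carried on 10 g/L fatty-acid-free serum albumin. Should the group want growth in heavy water, I will adapt the cells to it in stages beforehand.

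Third, I will dilute 1:20 whenever the OD600 reaches 0.8–1.0, each time setting up a companion flask with cerulenin and no fatty acids. Turbidity there means the inhibitor has failed. A clear flask still leaves room for a little synthesis.

Fourth, and most important, I will make methyl esters from every passage and run them on the GC/MS. The untreated profile shows me where to find the iso-branched chains and anteiso-17:0, which I am not feeding. I will keep passaging until the unsupplied chains total less than 2%, and retest the inhibitor if they level off above that.

Finally, I will analyze the harvest itself, since the cells choose their own ratio of the two supplements. That measurement goes on the label. Any pellet taken early without analysis gets only its passage count and a note that an unknown amount of native fatty acid may remain.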